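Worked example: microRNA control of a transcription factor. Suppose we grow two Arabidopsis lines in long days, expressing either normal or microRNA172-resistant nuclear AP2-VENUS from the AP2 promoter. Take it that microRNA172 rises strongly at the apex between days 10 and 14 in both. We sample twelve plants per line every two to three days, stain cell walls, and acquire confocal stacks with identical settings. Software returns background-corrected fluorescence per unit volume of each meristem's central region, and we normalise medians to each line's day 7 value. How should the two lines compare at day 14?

Let's start with what separates the lines. Both use the AP2 promoter, but only the normal transcript responds to microRNA172 through translational repression and cleavage. As the microRNA rises, that line makes less protein, and turnover and growth deplete what remains. Could stable VENUS hide the fall? It is fused to AP2 and should largely share its fate, and we have several days, so any lag should be modest.

Next we ask whether shape could fool us. The meristem enlarges and domes at floral transition, probably later in the resistant line, changing optical depth and the nuclear share of the volume. Measuring per unit volume handles size itself. The remaining effects would have to rival strong repression to erase the contrast, which is unlikely in the same central region.

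We should also allow for transcriptional repression, including AP2's feedback on its own promoter. That can lower the resistant signal, but it is unlikely to replace the missing microRNA control.

So at day 14 we expect the normal line to be well below its day 7 value, and the resistant line to retain a clearly larger fraction, though it need not stay at one. Our normalised values compare retention, rather than absolute AP2 concentration.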